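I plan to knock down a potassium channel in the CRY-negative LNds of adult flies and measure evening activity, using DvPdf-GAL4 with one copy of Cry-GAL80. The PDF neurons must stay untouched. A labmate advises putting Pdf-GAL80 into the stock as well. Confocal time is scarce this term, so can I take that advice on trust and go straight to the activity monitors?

Take the advice, but image the finished genotype. One Cry-GAL80 copy shuts off DvPdf-GAL4 in the fifth s-LNv and the CRY-positive LNd, yet leaves it active in the PDF-positive s-LNvs, although they are considered CRY-positive. Pdf-GAL80 alone clears this driver's GFP from PDF neurons, so adding it is the right first move, but the combination needs confirming. Stain for GFP and PDF beside a no-GAL80 control, using identical, non-saturating settings. Count those s-LNvs as targeted until their cell bodies and projections lack GFP, and book that session before the behavioral run.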